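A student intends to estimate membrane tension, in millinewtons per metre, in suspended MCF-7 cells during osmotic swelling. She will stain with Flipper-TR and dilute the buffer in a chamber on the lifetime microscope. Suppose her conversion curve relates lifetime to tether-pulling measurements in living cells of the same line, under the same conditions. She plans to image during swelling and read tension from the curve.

**What would a hasty switch to fixed samples get wrong?** It would produce unjustified tension values, because a curve from living cells cannot be assumed to apply after fixation.

**When is fixation useful?** It suits relative comparisons of responses that fade before imaging is possible. Prestained cells and controls are promptly fixed alike, once an osmotic pair has shifted the same way live and fixed.

**What should she do?** She needs absolute values, and her planned measurement matches her calibration. She should image live, fit lifetimes as for the curve, and convert them.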